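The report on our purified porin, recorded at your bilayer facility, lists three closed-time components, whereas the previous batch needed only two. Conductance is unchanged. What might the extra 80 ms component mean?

My best bet is an infrequent closure that the earlier fit didn't resolve, although it could be a real batch difference. Unchanged conductance suggests that the pore is intact, and a third component alone doesn't mean the preparation is bad.

Start by comparing event counts and the area of the 80 ms component. If it holds only a few percent of closures, a shorter recording could easily miss it. Ask for both datasets to be refitted with the same filter and dead time, then test whether adding a fixed 80 ms component improves the old fit. Check too that it appears in every new bilayer, since one unusual insertion can skew pooled data.

If the difference holds, the next candidate is a blocker carried through purification, such as a polyamine or buffer additive. Those closures should become rarer after perfusing the chamber, with little change in duration. Dialysis or another size-exclusion step in fresh detergent should remove it.

Closures that survive cleanup point to altered gating. Porins are sensitive to voltage, pH and lipid, so confirm that these and the insertion orientation matched. Then compare the batches by heated and unheated SDS-PAGE, or intact mass, for clipping or modification.

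If any old protein remains, recording three bilayers from each batch with the same solutions is the most direct test.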